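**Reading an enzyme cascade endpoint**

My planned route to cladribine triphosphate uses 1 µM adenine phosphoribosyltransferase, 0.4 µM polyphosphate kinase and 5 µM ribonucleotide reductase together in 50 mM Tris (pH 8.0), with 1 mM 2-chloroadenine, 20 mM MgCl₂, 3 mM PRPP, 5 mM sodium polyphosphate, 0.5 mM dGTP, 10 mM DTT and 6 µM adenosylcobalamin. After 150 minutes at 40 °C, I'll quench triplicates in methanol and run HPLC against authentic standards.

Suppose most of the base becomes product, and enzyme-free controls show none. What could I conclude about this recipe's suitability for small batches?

The first check is whether the supplies can cover 1 mM of product. Each molecule needs one PRPP, two phosphoryl transfers and one dithiol. PRPP is in threefold excess, which allows for some hydrolysis, and DTT is in tenfold excess. Polyphosphate supplies the required 2 mM of phosphoryl groups even if its 5 mM is counted as phosphate units. Over 9,000 seconds, full conversion requires average turnovers of roughly 0.1 per second for the transferase, 0.6 for the kinase and 0.02 for the reductase. These are modest rates, and the cobalamin acts catalytically, needing about 170 cycles.

One concern is that reagents for one step could inhibit another. Polyphosphate and released pyrophosphate bind magnesium, dGTP could compete at the kinase, and DTT could affect the other enzymes. However, 20 mM magnesium provides a substantial reserve, and DTT is generally well tolerated by such enzymes. More decisively, inhibition severe enough to matter would leave unreacted base or accumulated intermediates. Mostly product at the endpoint shows that any inhibition is tolerable at these loadings.

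A second concern is mistaking the ribonucleotide, 2-chloro-ATP, for the deoxy product, since their spectra are nearly identical. Authentic standards address this, provided the two peaks are resolved, which is routinely achievable. The enzyme-free controls also exclude a reagent peak posing as product.

The supported conclusion is that the recipe works as a one-pot route and is a reasonable basis for small batches under the same conditions. At roughly 525 g/mol for the free acid, 80% conversion would give about 0.4 mg per mL, or 4 mg from 10 mL, before purification. The endpoint does not establish that the conditions are optimal or give an isolated yield, and the product will still need separating from dGTP, polyphosphate and residual intermediates.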